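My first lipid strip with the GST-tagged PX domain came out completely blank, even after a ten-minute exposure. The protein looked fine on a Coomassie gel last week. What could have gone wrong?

With no background at all after ten minutes, I'd suspect detection first: a wrong or inactive antibody, old ECL, or azide inhibiting the HRP. Dot about 10 and 100 ng of your fusion onto nitrocellulose, let it dry, then block and probe with the same reagents. If that is blank too, add a little HRP conjugate directly to some ECL. Light points to the primary antibody or a species mismatch, while darkness means replacing the substrate or conjugate.

If the dots show, the binding conditions are next. Block with fresh 3% fatty-acid-free BSA in TBS with 0.1% Tween 20, since milk can suppress binding. Start with 1 µg/ml protein for an hour at room temperature, and try 5 µg/ml overnight at 4°C if that is weak. Blocking first can also weaken the signal, possibly by covering the lipids, so try putting a dry strip straight into blocking buffer already containing the protein. This may not help with commercial strips or TBS, so run a pre-blocked one alongside.

The protein may also have lost activity, which Coomassie won't reveal. Spin it hard, remeasure the supernatant and rerun the gel. Use a fresh prep if it has precipitated or been clipped.

On the repeat, run a known PI3P binder such as GST-p40phox PX on a second strip, with GST alone on a third. If the positive control fails despite working detection, replace the strips. If only your domain fails, it may simply bind weakly, as many PX domains do, so try sedimentation with liposomes containing 3 to 5% PI3P or other phosphoinositides.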